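A microbiologist would naturally assume that digesting a polymer clears the agar containing it. I have been reading that with levan, a fructose polymer, active clones can turn it cloudier instead. Clearing probably needs more thorough breakdown, so picking only clear zones loses good enzymes.

My other reading was on saturation-transfer NMR, which identifies the parts of a sugar touching a protein. An important contact may yield nothing because its peaks smear out, probably as the sugar binds and leaves. In both cases the event occurs, but a further condition for seeing it fails.

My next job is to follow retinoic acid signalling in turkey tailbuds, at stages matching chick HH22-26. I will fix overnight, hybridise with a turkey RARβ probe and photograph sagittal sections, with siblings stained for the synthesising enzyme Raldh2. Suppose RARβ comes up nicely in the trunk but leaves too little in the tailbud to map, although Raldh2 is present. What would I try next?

I too would be watching an event through something that need not follow from it, which tends to lose positives. Signalling is my digestion or binding, and RARβ my clear zone or sharp peak. I could end up labelling responsive tissue as silent. Still, the blank might be real: mouse tailbud expresses Raldh2 yet appears not to make retinoic acid.

In late chick tailbud, signalling is active, RARβ is weak, and Crabp2 exposes what it misses. Their response elements, DR5 and DR1/DR2 respectively, are the suspected reason. So I would try a Crabp2 probe, treating it as a candidate in turkey. I would culture matched tailbuds for 24 hours with vehicle, 5 µM RAR and RXR antagonists, 1-10 µM disulfiram or 100 nM all-trans retinoic acid, borrowing the chick doses, and develop them together. Neither induction nor trunk staining would suffice. I will adopt Crabp2 only if inhibition weakens its normal tailbud signal.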